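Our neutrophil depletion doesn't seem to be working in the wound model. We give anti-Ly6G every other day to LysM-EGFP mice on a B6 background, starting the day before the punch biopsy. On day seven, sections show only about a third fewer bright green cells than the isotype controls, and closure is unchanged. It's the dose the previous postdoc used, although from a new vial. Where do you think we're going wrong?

Your count may be hiding depletion. Monocytes and macrophages are green too and dominate day-seven wounds. Neutrophils outshine monocytes at rest, but that gap can close during infection, and possibly in wounds. The depletion may also be wearing off. In B6 mice, 1A8 clears neutrophils inefficiently, marrow output rises, and anti-rat antibodies develop within about a week. A bad vial comes third.

Stain your existing sections from both groups for S100A9 and check nuclear shape to recount neutrophils independently of GFP. Then bleed a few mice on days one, three and seven, counting CD11b-positive, CD115-negative, Siglec-F-negative, Ly6C-intermediate cells, since the injected antibody masks Ly6G.

If neutrophils fall and rebound, use daily 1A8 plus the anti-rat kappa antibody MAR18.5. If they never fall, check the vial's concentration and compare another lot. If they stay low, including in day-two wounds, unchanged closure may be real, as neutrophils are often dispensable for closing clean wounds.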